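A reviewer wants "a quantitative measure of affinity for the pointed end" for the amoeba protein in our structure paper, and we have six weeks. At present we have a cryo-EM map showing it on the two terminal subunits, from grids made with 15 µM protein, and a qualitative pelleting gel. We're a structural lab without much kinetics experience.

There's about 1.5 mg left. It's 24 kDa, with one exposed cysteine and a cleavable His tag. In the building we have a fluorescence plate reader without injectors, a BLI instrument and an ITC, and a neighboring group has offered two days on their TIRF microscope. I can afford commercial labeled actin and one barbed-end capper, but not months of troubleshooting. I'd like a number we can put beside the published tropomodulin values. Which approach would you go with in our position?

I'd measure inhibition of pointed-end elongation in the plate reader, using pyrene actin and gelsolin-capped seeds. Many tropomodulin values come from this assay (roughly 0.1 to 0.4 µM without tropomyosin), and it's slow enough for hand pipetting. Your 1.5 mg is about 60 nmol, which is ample.

Order pyrene actin, unlabeled actin and gelsolin, and cleave your tag. Make seeds by polymerizing 10 µM actin with 50 nM gelsolin in the presence of 0.2 mM calcium. Preincubate them with twelve concentrations of your protein, spanning 1 nM to 15 µM. Start the reactions by adding monomers with a multichannel pipette, aiming for 2 nM seeds and 2 µM actin (10% pyrene) in 100 µl of the buffer from your comparison paper. Read for 30 to 60 minutes at 365 nm excitation and 407 nm emission.

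Fit initial slope against concentration to a binding curve with a free plateau, and report an apparent Kd from three independent titrations. Use a quadratic fit if the midpoint approaches the seed concentration. Keep storage buffer constant, and include wells without seeds and with uncapped seeds. Normal growth from uncapped seeds argues against monomer sequestration, the reviewer's likeliest objection. If you can borrow tropomodulin, run it alongside.

Allow two weeks for setup, two for titrations and two in reserve. Leave the actin in G-buffer overnight on ice and ultracentrifuge it, since oligomers cause background growth. Before spending any protein, check that doubling the seeds doubles the rate.

If sequestration interferes, measure depolymerization by diluting capped pyrene filaments to 0.1 µM. Report that midpoint as a half-maximal inhibitory concentration rather than a Kd. A capper can need far more protein to slow subunit loss than to block addition, so it could look much weaker than tropomodulin here yet match it against growth. Keep TIRF as a fallback, using unlabeled capper and your neighbors' help. I'd skip ITC and BLI because filaments offer too few ends for a useful signal.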